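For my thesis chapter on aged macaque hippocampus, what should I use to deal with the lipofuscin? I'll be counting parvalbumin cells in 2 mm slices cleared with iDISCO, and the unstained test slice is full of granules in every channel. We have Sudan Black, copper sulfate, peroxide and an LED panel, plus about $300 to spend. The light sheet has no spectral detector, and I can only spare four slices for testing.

I'd use peroxide plus LED bleaching before staining, with parvalbumin in the far red. Both treatments then happen before there is any fluorophore to damage. Do the usual overnight 5% peroxide in methanol at 4°C, rehydrate, and illuminate in PBS with azide for two to three days in the cold room, turning the slices daily and checking that they stay cool. Peroxide alone usually leaves plenty of lipofuscin.

Copper sulfate is my second choice, at 10 mM in 50 mM ammonium acetate, pH 5, for three hours. It can dim your label, so use it after bleaching but before any antibody, and wash thoroughly. The suppression can last through staining and clearing, but this recipe is for human paraffin blocks and results vary between labs, so check it on your slices. Skip Sudan Black, which absorbs light, adds far red background and leaches in solvents.

Use your four slices for peroxide alone, peroxide plus LED, peroxide plus copper, and all three. Halve each, staining one half and omitting primary from the other, then compare granules and cell brightness at the center after clearing.

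Some granules will survive, so always acquire an unstained 488 or 561 channel. Lipofuscin appears in both channels, whereas parvalbumin fills the soma only in far red. Exclude granules rather than whole cells, because real parvalbumin neurons contain lipofuscin too. Spend the money on a good Alexa 647 secondary, and validate your counts by hand in a few subvolumes.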